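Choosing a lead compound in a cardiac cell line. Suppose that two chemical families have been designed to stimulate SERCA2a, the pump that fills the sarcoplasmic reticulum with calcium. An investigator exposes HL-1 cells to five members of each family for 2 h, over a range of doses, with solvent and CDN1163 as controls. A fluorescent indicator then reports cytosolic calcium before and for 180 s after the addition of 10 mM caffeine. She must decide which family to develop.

Measure the half-decay of every trace alongside its height, and compare both with solvent. Height, ΔF, is peak minus baseline, and is scored as 100 × ΔF / mean same-plate solvent ΔF. Half-decay runs from the peak to baseline + ΔF/2. A trace that never falls that far yields a lower bound.

The two quantities answer different questions. While caffeine holds the release channels open, height reflects the store and decay chiefly reflects the Na⁺/Ca²⁺ exchanger. A clean activator should therefore give a taller transient that still halves within seconds. CDN1163 increases height but can also prolong decay by an order of magnitude or more at high doses. Its peak may consequently overstate loading, and adopting it as the standard could undersell the cleaner family. The mechanism is unconfirmed and the effect may vary between setups, so examine the controls.

Plot both quantities by dose and exclude marked slowing, provisionally anything beyond twice the solvent value. Judge the families on the remaining maximal amplitudes and, given a plateau, EC₅₀ values. Confirm the choice by measuring thapsigargin-sensitive ATPase activity in cardiac microsomes.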